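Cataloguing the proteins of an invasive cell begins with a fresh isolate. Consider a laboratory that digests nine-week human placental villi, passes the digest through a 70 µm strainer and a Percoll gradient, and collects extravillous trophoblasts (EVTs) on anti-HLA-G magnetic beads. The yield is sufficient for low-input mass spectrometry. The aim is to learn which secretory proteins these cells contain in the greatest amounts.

Before extracting protein, inspect the eluate and sort it by size. Digestion breaks the syncytiotrophoblast into multinucleated fragments, roughly 25–80 µm wide, that stain weakly for HLA-G and can follow EVTs through all three purification steps. Each carries several cells' worth of hormone-rich cytoplasm, so direct lysis would credit syncytial proteins to EVTs.

Keep the suspension on ice and stain a sample with Hoechst. Using bright field and fluorescence, classify and measure several hundred objects. EVTs are small and have one nucleus, whereas fragments have several nuclei in a common cytoplasm. Spread the remaining suspension thinly in a dish and withdraw the fragments with a micropipette, saving them as a reference. Then count again. Finding none among 600 objects puts their frequency below about 0.5% with 95% confidence. Pellet at 300 × g for 5 minutes at 4°C, wash in cold PBS, pellet again and lyse.

Evidence on the extent of this carryover is limited, and it probably varies with digestion, so make the count for every placenta.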